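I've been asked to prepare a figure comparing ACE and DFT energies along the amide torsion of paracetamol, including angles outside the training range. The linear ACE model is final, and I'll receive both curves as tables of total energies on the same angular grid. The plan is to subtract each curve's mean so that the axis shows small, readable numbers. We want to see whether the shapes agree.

Seeing ACE, a subtracted mean and unsampled angles together makes me pause. A linear ACE model fitted to mean-referenced energies predicts an unphysical drop when azobenzene twists beyond its training range. Fixing the one-body terms to isolated-atom energies keeps that curve sensible much further.

But that choice acts during fitting, where it changes the coefficients. My subtraction comes after the coefficients are final. I'm replacing each tabulated E(θ) with E(θ) − m, where m is one number for the whole curve. It cancels from every difference between two angles, and its derivative is zero. Barriers, slopes and forces stay exactly as they were. If the model has a false dip, my figure will show the same dip, and if it has none, I can't create one.

The grids match, so the two means also cover the same angles. Nothing about this figure calls for atomic calculations or a refit. I'll subtract each mean, overlay the curves and state the shift in the caption.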